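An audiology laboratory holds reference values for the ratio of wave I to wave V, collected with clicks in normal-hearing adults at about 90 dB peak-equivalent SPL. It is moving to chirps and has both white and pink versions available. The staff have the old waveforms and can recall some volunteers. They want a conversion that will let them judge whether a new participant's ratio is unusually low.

A basal cochlear place responds to intense low frequencies as well as to its own frequency. Write its click response schematically as on(t) + off(t), with both drives arriving together.

A chirp advances frequency f, in kHz, by 4.54 × f^(−0.436) ms. At the 4 kHz place, drive from 0.5 kHz therefore comes about 3.7 ms early. Shifting the whole band cannot undo this internal stagger, which probably explains why basal responses shrink. Pink weighting strengthens the off-frequency term, increasing the loss without raising percentage apical gain. Both waves then benefit less, and wave I, being more basal, may not benefit at all.

Hence, new ratio = old ratio × (1 + gI)/(1 + gV), where each g is the broadband (chirp − click)/click. Normal ratios should fall, and shifted click waveforms cannot supply these gains.

Measure them separately for each spectrum with matched clicks and chirps. Because the mechanism is inferred, also record both in matched noise highpassed at 0.5, 1, 2, 4 and 8 kHz. Subtract successive responses, align within bands, and check whether basal losses explain the totals before adopting the conversion.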